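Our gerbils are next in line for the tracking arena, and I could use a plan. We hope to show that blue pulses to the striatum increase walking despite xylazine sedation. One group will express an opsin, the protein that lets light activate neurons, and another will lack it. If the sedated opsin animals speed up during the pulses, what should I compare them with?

Most people would reach for undrugged light controls. Yet opsin-free mice speed up during green ventral hippocampal pulses after 1 mg/kg of the dopamine blocker raclopride, and not without it. Anything similar in gerbils would mimic success, so check your sedated opsin-free animals, tethered, with and without light over identical minutes.

Give both groups xylazine and vehicle, counterbalanced, with matched light. Calculate light-on minus baseline distance per minute, avoiding percentages. Claim persistence only if sedated opsin gerbils reliably gain more than sedated controls.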